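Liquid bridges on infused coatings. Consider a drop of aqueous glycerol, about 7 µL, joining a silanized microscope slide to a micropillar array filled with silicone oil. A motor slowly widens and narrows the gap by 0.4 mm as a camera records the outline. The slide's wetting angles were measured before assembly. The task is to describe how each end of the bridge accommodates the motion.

Plot contact radius and angle against gap for each end separately. Expect the infused end to slide at an almost constant angle, while the slide's contact line barely moves. Oil reaching the slide need not lubricate it, because partial wetting can leave a pinning ridge. Its angle then traces a sloping loop without advancing or receding plateaus, spanning roughly double the dry range. Use this loop in place of the pre-assembly angles. Evidence for the ridge is limited and indirect, so confirm that oil contact widens a sessile drop's angle range on your slide.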